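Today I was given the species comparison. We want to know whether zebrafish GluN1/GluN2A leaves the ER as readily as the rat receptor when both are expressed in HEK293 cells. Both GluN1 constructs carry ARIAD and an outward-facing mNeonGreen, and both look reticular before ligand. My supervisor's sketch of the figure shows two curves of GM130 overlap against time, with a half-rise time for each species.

A half-rise time needs a rise, and I doubt our reference will give one. Mammalian GluN1/GluN2A can be on the cell surface an hour after release without ever looking enriched in the cis-Golgi. Two level traces would tempt us to call the species equivalent even if the fish protein never moved.

I can't assume the fish receptor shares this behavior, and labs don't fully agree even about the mammalian one. I'll therefore collect Golgi and surface time courses for both, adding rat GluN1/GluN3A at 0 and 30 minutes because it should accumulate under the GM130 mask.

If that control works and either species surfaces without Golgi enrichment, the figure becomes a surface comparison. I'll apply 1 µM ligand for 60 minutes, fix in 4% paraformaldehyde for seven minutes, and label with anti-mNeonGreen and a far-red secondary, omitting detergent. Per cell, I'll take background-corrected far-red over native green and express it relative to released rat receptor. Ligand-free coverslips will supply the baselines. I'll call the result surface delivery, since steps after ER exit also contribute.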